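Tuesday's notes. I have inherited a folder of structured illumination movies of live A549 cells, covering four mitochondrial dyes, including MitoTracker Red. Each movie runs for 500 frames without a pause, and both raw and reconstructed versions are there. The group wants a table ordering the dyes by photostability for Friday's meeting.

My first thought is to circle each cell and plot its mean. But what would that count? Dye can leave light-damaged mitochondria and settle in the endoplasmic reticulum (ER), still fluorescent and still inside my circle. Subtracting empty background won't remove it. I could end up ranking a leaky dye above one that labels mitochondria for longer.

First I'll check that illumination and initial cell brightness were matched. If the reconstructions were rescaled, I'll average the raw images for intensity work. Each cell gets a fixed outline and a neighbouring blank patch.

Most of my effort belongs in the masks. Mitochondria move, so I need one per frame. I'll blur a duplicate slightly and let Otsu recalculate each time, using the same rule for all four dyes. Holding the threshold constant would keep only the bright survivors and understate fading. I'll view early, middle and late masks, and cut a curve short if ER creeps in or weak mitochondria vanish.

Then I need four unfiltered means: M in the mask, C across the cell, O in cytoplasm beyond a slightly dilated mask, and B in the blank. My main curve is [M(n) − B(n)]/[M(1) − B(1)], with the C version alongside. I'll tabulate frames to 20% loss and retention at frame 500, since differences might emerge late.

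Leakage gets its own column, from (O − B)/(M − B). If that climbs, cells brighten early, or C outlasts M, I'll request ER-marker cells and confirm with line profiles. Swelling gets another column: frames until full width at half maximum in the reconstructions reaches 1.25 times its starting value.

Neither my mask nor my ratio is an established standard, so I'll shift the thresholds a little and see whether the order survives. I'll label the result usable signal, because it blends bleaching, leakage and dilution by swelling. Pure photochemistry would need immobilized dye.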